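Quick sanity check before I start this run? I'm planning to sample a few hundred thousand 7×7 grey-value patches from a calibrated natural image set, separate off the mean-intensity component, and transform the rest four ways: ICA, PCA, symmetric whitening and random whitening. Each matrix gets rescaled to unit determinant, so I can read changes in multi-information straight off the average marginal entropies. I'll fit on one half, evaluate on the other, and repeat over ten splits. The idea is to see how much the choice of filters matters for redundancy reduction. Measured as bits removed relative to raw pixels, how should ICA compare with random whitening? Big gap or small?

With the determinant fixed at one, joint entropy is unchanged, so any fall in summed marginal entropy equals the fall in multi-information. All four transforms remove the second-order correlations, which are very strong between neighbouring pixels. The whitened representations differ only by rotation, so ICA can gain only by finding more non-Gaussian marginals. Even random projections remain heavy-tailed, because local contrast scales all coefficients together, and no rotation removes that dependence.

One difference from the baseline needs attention. Raw pixels span 49 dimensions, whereas the transformed part spans 48. The mean component cancels between ICA and random whitening, but does not cancel against raw pixels, and it carries much of the variance. Separating it with an orthonormal basis and including its entropy in every total keeps the comparison exact.

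Entropy estimation error need not cancel either, since ICA marginals are more sharply peaked and coarse bins would overestimate their entropy. With over a hundred thousand test patches and fine bins, however, the error should be roughly a hundredth of a bit or less, well below the expected gap.

Small patches might also flatter random filters by forcing them to be local. Larger patches would mix more regions of differing contrast, making random projections more Gaussian and widening ICA's lead somewhat. But 7×7 already accommodates oriented edge filters, and the lead would have to grow severalfold to become a large share of the total. This limits the scope of the number without undermining it.

The gap should therefore be small but consistent across splits. As a rough estimate, every method will remove a few bits per pixel, with ICA ahead of random whitening by one or two tenths of a bit, around five percent of the total. PCA and symmetric whitening should fall between them. The run can go ahead, and should show that decorrelation supplies most of the reduction.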